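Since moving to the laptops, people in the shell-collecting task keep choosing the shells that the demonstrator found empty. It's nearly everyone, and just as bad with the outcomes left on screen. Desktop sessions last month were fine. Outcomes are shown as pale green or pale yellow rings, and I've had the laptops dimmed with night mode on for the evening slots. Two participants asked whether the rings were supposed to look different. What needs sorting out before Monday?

The ring colours need fixing first. Night mode cuts blue light and pushes pale green towards yellow, and dimming weakens what difference is left. People probably can't tell which shells paid off, so they copy whatever the demonstrator touched. That fits both the participants' questions and the errors with outcomes left on screen.

Before Monday, I'd do the following:

- Turn off night mode, including its schedule, along with auto-brightness and any adaptive colour setting. Use the same fixed brightness on every laptop and keep them plugged in.
- Make outcomes differ in shape and lightness, such as a solid dark star for a reward and an open circle for empty. This also helps colour-blind participants. Update the instructions to match.
- Add about eight practice trials asking whether a shell was full or empty, and require at least seven correct.
- Have two or three people new to the task run it on the laptops in the evening lighting.

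To confirm the cause, ask someone to identify 20 of the old rings in random order with your evening settings, then again with normal settings. Any daytime laptop sessions with night mode off should also look better.

Check the existing choices too. If people copy full and empty shells about equally, they couldn't distinguish the rings. If they actually prefer the empty ones, they may be reading the colours backwards, or the laptop version may have swapped the outcome labels or response positions. Play a few trials with known outcomes and compare the screen, instructions and saved file with the desktop version. If you can't get a clean pilot by Monday, go back to the desktops.

Keep last month's data, but set aside the affected laptop sessions as a block, including the few people who did well, and record why. If you change the symbols, use them in every condition and log the task version so you can check before pooling.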